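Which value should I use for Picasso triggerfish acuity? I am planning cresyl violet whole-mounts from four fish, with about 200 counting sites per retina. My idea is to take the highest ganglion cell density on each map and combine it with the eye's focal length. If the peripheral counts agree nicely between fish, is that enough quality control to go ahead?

No, peripheral agreement cannot validate the streak. Vitreous can cling along the central meridian, and it likely weakens staining beneath it. Mounts with remnants can be too faint to count, and missing half the peak cells cuts acuity by about 30%, since acuity follows the square root of density.

Before counting, note remnants and compare staining along the meridian and at the peak with the periphery. Mark faint areas as missing. For a faint mount, first try another retina, cleared more thoroughly. Take your maximum only from retinas stained evenly across streak and peak.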